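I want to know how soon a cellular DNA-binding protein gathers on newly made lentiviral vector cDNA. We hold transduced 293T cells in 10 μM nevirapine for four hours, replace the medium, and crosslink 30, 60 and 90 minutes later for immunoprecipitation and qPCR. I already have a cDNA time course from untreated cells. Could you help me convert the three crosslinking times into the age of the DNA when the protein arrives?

That conversion assumes synthesis resumes at the medium change, but after this treatment it can stay suppressed for hours. Expect flat or slowly rising cDNA. Apparently late binding could simply mean that the DNA was made late.

Evidence for this slow recovery is limited, so measure yours first. Quantify early and late cDNA at washout, hourly afterward and the next day in pulsed, untreated and continuously treated cultures, all scaled to one untreated reference. Count from washout only if the pulsed curve promptly leaves the continuous one and climbs about as steeply as a fresh infection. Otherwise, compare binding with measured cDNA in untreated cells.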